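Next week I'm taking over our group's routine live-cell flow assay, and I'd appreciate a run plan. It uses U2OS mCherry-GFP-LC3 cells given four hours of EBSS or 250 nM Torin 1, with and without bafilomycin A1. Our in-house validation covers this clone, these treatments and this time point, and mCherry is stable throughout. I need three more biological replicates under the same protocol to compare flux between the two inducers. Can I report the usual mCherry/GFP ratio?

Yes, use the ratio. It misleads when a treatment lowers both colours together, since division removes any proportional change they share. MCF-7 cells starved for six hours are an example, losing nearly as much red as green. Laboratories get different results on this point, which is why it needs checking locally. Your validation is that check, for the very clone, treatments and timing you will use. With red stable, there is no shared loss to cancel, and dividing usefully reduces variation in reporter expression.

1. Seed cells at the protocol's usual density for six conditions: complete medium, EBSS and Torin 1, each with and without bafilomycin A1. Keep the validated doses, and match the solvent across wells.

2. Treat for four hours, staggering the starts if harvesting will take long enough to alter the exposure.

3. Harvest all wells in the same way and acquire promptly. Use your established detector settings, with nonfluorescent and single-colour cells to set background and compensation.

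4. Gate on live, single, reporter-positive cells, using the same gates throughout a run.

5. Calculate mCherry/GFP for each cell and take the median for each sample. Divide this by the median for that day's complete-medium vehicle control.

6. Compare each inducer with its bafilomycin partner. A rise in the ratio that bafilomycin suppresses is your evidence of flux.

7. Save the individual channel intensities alongside the ratios, and look at both whenever someone adds a treatment. A different line or time point would call for a fresh fed and starved check with and without bafilomycin.

These replicates need no additional reporter line or change of scoring. Run them on three separate days, treat each day as one replicate, and compare EBSS with Torin 1 on the normalised ratio.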